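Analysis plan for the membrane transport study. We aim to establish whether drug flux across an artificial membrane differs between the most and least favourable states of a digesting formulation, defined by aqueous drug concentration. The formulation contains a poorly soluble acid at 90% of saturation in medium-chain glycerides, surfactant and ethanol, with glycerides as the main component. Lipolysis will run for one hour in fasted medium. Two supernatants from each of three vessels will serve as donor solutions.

The conventional choice would be an undigested sample and a 60-minute digest, but the latter may be far from the minimum. In this type of formulation, drug can move into dense oil and precipitate within minutes of enzyme addition, then partly return. The two donors could end up so similar that we would wrongly conclude that concentration has little bearing on flux. We will select and analyse them as follows.

1. We will run a pilot at the study's loading and enzyme activity, sampling during dispersion and at 2, 5, 10, 15, 30 and 60 minutes of digestion. This check is needed because the expected pattern comes from only one acid and its salts.
2. The high donor will be drawn immediately before enzyme addition. Fine droplets survive benchtop centrifugation, so nearly all the drug may count as aqueous then.
3. The low donor will be drawn at the pilot's minimum, or at about 5 minutes if no pilot is possible. Lipase will be inhibited at once. This timing is the choice on which the comparison chiefly depends.
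4. Both samples will be spun at 9,800 g and 37 °C for 15 minutes. Supernatant will be withdrawn without disturbing the drug-rich oil just above the pellet.
5. Uncentrifuged samples will provide totals. Percent aqueous will be 100 × aqueous concentration / total concentration, corrected for enzyme and titrant dilution.
6. Before transport measurements, assays must show the high donor near the total and the low donor well below it. Otherwise we will revisit the time course, since relabelling cannot supply a missed extreme.

We will report the paired flux difference for each vessel alongside absolute donor concentrations. Those concentrations include drug in droplets and micelles, so we will not treat them as free concentrations or assume that flux is proportional to them.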